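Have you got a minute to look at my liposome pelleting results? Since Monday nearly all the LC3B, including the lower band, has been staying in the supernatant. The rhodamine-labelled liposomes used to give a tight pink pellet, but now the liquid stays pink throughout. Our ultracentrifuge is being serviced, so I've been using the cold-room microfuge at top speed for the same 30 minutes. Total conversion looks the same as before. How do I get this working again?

The microfuge is almost certainly the problem. It gives about 16,000 to 21,000 × g, whereas small liposomes usually need 100,000 × g or more. The pink supernatant shows that they are staying suspended, with the lipidated LC3B attached, and unchanged conversion says your reaction is fine.

I'd try these in order:

1. Borrow an ultracentrifuge and match your old g-force and time. A benchtop model at 100,000 to 150,000 × g for 30 to 60 minutes is typical, using tubes rated for that speed.
2. If you only have the microfuge, make heavier liposomes. Hydrate in buffered sucrose osmotically matched to your reaction buffer (roughly 280 mM for 150 mM NaCl), extrude through 400 nm, dilute at least fivefold in sucrose-free buffer and spin at top speed for 30 to 60 minutes. Use the resuspended pellet for your reactions. Larger vesicles can lipidate more slowly, so recheck conversion.
3. If vesicle size must stay the same, separate liposomes from free protein on a small Sepharose CL-4B column, collecting the early pink fractions.

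Simply spinning your current liposomes longer will probably give only partial recovery. Test any new method on liposomes alone, comparing rhodamine fluorescence before and after, and include a no-liposome control with real samples to catch aggregated protein. Repeat the samples run since Monday rather than scoring them as unbound.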